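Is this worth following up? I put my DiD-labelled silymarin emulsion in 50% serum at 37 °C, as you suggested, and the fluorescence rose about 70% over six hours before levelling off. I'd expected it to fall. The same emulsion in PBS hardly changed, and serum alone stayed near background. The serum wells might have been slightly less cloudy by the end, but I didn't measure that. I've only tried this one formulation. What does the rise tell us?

Yes, it's worth a day or two. Most likely the DiD is crowded enough to quench itself in the droplets, and brightens as it moves onto lipoproteins and albumin. Your controls show that the change needs both serum and emulsion, but can't distinguish dye leaving intact droplets from droplets breaking down. Serum lipases could cause breakdown, which would fit the possible clearing, and reduced turbidity could itself alter the reading.

I'd run these in order:

1. Dilute starting and six-hour samples tenfold or more in isopropanol, spin out the protein and read them. Matching signals mean the same amount of dye is present and its environment has changed. Compare absorbance spectra of the intact samples too, since a shrinking shoulder near 600 nm suggests DiD aggregates are dispersing.

2. Make the emulsion with fivefold and tenfold less DiD, keeping the oil concentration constant. If self-quenching is responsible, the rise should shrink. Include a silymarin-free version at the original dye loading, in case the drug is quenching the dye until it is released.

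3. Repeat the time course while measuring turbidity at 750 to 800 nm, where DiD barely absorbs. Steady turbidity favours dye transfer, whereas a fall that tracks the brightening suggests droplet loss. Mix before reading so that creaming doesn't mislead you.

4. Separate the starting and six-hour mixtures on a size exclusion column such as Sepharose CL-4B, with emulsion alone for comparison. Fluorescence moving into later fractions is the most direct evidence that dye has left the droplets, although the largest lipoproteins can overlap with them.

The rise doesn't measure silymarin release, which needs its own assay, and the plateau may simply be equilibrium. It does matter for imaging, because increasing signal could be mistaken for accumulation. If the dye is transferring, lowering the loading will only hide that, so try a more oil-soluble label, such as DiD paired with tetraphenylborate. If the droplets are breaking down, work on the surfactant coating first.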